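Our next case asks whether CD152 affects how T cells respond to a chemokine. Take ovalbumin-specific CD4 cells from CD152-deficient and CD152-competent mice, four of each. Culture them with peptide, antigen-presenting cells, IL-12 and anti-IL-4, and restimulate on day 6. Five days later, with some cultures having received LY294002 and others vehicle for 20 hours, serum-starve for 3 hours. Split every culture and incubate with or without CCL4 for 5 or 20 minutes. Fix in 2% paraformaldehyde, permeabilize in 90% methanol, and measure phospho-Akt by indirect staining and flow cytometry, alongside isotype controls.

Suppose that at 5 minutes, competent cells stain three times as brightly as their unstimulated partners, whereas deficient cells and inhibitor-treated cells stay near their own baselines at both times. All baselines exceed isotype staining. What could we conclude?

I start with what phospho-flow was built for: suspended blood cells that can be stimulated together, fixed quickly and permeabilized with methanol without losing the phospho-epitope. Cultured CD4 cells fit well. Lingering antigen stimulation could leave Akt with little room to respond, particularly without CD152, but five days of rest and serum starvation make saturation unlikely, and it would show as a conspicuously bright baseline.

Could the knockout or 20 hours of LY294002 change the amount of Akt? Possibly, but each culture is compared with its own unstimulated partner, and Akt abundance won't triple in five minutes. Halving Akt would lower basal and stimulated signals together. To hide a threefold response, specific staining would have to sink almost into the background. Baselines above isotype don't strictly exclude that, but such severe depletion is improbable.

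I would conclude that CCL4 rapidly induces Akt phosphorylation in these Th1-polarized cells, that the response is LY294002-sensitive, consistent with PI3K dependence, and that CD152 is needed for a detectable response at the times tested. This leaves open where CD152 acts, whether on differentiation, expression of the receptor CCR5 or downstream coupling. Surface CCR5 staining would be my next step.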